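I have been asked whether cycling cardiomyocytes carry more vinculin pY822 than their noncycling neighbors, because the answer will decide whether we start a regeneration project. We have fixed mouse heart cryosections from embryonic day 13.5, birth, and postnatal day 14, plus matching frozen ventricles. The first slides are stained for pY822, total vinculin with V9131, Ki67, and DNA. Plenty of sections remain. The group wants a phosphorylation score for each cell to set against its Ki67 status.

These images arise from antibodies binding whichever epitopes remain accessible after fixation. In developing mouse heart, pY822 lies mainly in cytoplasmic puncta that V9131 misses, as does V4505. Altered conformation might explain this, although that is unproven. If I score cells inside a vinculin mask, I will discard most of the real signal and relate Ki67 to the leftovers. Getting the measurement area right is therefore my priority.

1. I will stain spare sections for pY822, Ki67, and DNA, adding alpha-actinin to identify cardiomyocytes and N-cadherin to mark junctions.

2. I will capture whole cells in single confocal planes at high magnification, keeping separate channels, merges, and insets spanning cytoplasm and border.

3. I will request newborn Y822F heart, where authentic puncta should vanish because the site cannot be phosphorylated. Failing that, I will use phosphatase treatment and a second phospho-antibody, and describe those checks as weaker. Poor overlap with V9131 is no reason to reject a slide.

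4. I will set thresholds from the negative controls. Each cell's score will be its mean pY822 intensity over its entire area, minus background.

5. I will assess location separately by dividing mean junctional intensity by mean cytoplasmic intensity, both corrected for background. Dividing by V9131 pixel by pixel would compare different pools and could not give a fraction phosphorylated.

6. I will run the frozen ventricles on denaturing blots. The phospho-band divided by the total band should fall with age, matching staining that is strong in embryos, abundant at birth, and low by day 14.

Only then will I compare Ki67-positive and Ki67-negative cells within each heart, treating animals as replicates. I must keep the ages separate, since cycling and pY822 both decline as the heart matures.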